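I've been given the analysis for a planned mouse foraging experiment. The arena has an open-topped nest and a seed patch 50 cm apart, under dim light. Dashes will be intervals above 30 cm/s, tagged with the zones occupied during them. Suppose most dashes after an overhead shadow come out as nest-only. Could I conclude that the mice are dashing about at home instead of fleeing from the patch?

That would treat absence from a clipped record as absence from the whole event. A record that opens only once a signal is high says nothing about where things stood while it was rising.

A mouse could creep off the patch and sprint just the last stretch. Its tag would read nest-only, and I'd mistake flight for restlessness. Rat darts get mislabeled this way, though mice may launch abruptly enough to lose less. I need to check.

Before drawing that conclusion, I'll retag every dash with about 1 s of track on both sides, since it may be merely the fast end of a longer run. I'll tune that margin to where speed settles to baseline, verify it on video, and report both taggings. Real retreats should then show patch followed by nest.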